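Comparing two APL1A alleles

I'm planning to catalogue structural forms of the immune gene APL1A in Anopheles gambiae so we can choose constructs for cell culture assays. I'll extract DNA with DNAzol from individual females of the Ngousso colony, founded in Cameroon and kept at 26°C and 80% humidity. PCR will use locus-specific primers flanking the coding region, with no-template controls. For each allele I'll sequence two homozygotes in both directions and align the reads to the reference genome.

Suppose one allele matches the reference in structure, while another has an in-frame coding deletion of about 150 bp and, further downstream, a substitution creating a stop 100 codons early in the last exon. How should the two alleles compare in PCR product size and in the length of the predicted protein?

Your PCR copies genomic DNA between the flanking primers, so the deletion shortens the product, while the substitution leaves its length unchanged. Sequence beyond the new stop is still amplified.

An allele could be lost at this step if a primer site varies, making a heterozygote look homozygous, and a related APL1 gene could amplify instead. Neither is likely to alter this comparison, given locus-specific primers and two bidirectionally sequenced individuals per allele. A 150 bp preference for the shorter template should also be too slight to hide the longer one.

Moving to the protein, the deletion removes about 50 codons and preserves the frame, so the downstream stop removes a separate 100. Nonsense-mediated decay could in principle reduce the transcript, but last-exon stops usually escape it, and it would affect abundance without changing the predicted length.

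You should therefore see a PCR product about 150 bp shorter for the variant, and a predicted protein about 150 amino acids shorter, with roughly 50 missing internally and 100 from the C-terminus. That is roughly 16 to 17 kDa before glycosylation. The gel reveals only the deletion, so choose your constructs from the sequences.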